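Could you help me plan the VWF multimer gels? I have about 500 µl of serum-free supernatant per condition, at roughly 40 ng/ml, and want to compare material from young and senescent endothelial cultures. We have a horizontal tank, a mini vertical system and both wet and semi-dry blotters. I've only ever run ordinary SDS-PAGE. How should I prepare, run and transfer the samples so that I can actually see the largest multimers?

Use a nonreducing SDS-agarose gel in the horizontal tank, followed by wet transfer and immunoblotting. The largest multimers won't enter polyacrylamide.

- You have about 20 ng per condition. Clear debris, concentrate to roughly 50 µl in a 100 kDa centrifugal filter, and recheck by ELISA. Load equal VWF, around 3 to 5 ng per lane.
- Heat for 20 minutes at 60 °C in 10 mM Tris pH 8, 1 mM EDTA, 2% SDS and 8 M urea, with bromophenol blue. Don't boil or add reductant.
- Cast 1.2% high-gelling-temperature agarose in Tris-glycine, adding SDS to 0.1% after melting. Drop to 0.8% if the top bands bunch together.
- Run in cooled Tris-glycine-SDS at about 30 to 50 V until the dye nears the end, usually several hours.
- Transfer to 0.45 µm PVDF overnight at 4 °C and about 100 to 150 mA, with little or no methanol. Detect with polyclonal anti-VWF and sensitive ECL.

Include normal plasma as your ladder, using about 10 µl of a 1:25 dilution, and practise on that first. If the largest multimers transfer poorly, soak the gel in 1 mM mercaptoethanol for 10 minutes before blotting, checking that your antibody recognises reduced VWF.

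Run young and senescent samples side by side, and compare the high molecular weight fraction of each lane on unsaturated exposures.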